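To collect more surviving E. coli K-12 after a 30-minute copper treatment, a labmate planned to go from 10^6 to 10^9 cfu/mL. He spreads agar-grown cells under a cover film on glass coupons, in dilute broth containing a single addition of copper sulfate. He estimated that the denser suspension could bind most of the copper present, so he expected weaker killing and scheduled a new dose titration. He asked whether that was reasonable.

Yes, it is. Binding estimates can mislead on metallic copper, where E. coli kill seems roughly independent of density, perhaps because the metal keeps supplying ions. Even there, laboratories disagree and a local check is needed.

His coupons are glass, however, and all the copper comes from one addition of salt. Nothing replaces what the cells bind, so protection is a reasonable expectation. He should titrate as planned at the new density, keeping pre-culture and timing fixed, and pick the dose at which log10(untreated count / treated count) meets his target.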